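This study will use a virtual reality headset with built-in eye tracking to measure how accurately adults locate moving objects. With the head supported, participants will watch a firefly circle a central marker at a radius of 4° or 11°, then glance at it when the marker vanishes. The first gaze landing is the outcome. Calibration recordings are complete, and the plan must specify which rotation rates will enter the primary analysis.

Admitting every rate below the attentional tracking limit of about 2 rev/s would include saccades landing up to 40% short of the orbit. We will instead require a predicted gain (amplitude divided by radius) of at least 0.85. Gain roughly follows 0.39 + 0.56 exp(−0.010v), where v is linear speed, giving a ceiling near 20°/s. Dividing by 2π times the radius allows 0.80 rev/s at 4° and 0.29 at 11°. Because this scaling is provisional, we will pilot speeds on either side of both limits, retain short saccades and adjust accordingly.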